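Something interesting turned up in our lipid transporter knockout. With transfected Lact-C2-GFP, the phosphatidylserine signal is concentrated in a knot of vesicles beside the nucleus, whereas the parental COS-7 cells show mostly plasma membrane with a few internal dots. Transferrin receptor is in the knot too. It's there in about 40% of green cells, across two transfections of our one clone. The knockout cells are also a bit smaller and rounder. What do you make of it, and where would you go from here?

The knot is probably recycling endosomes, which are normally rich in phosphatidylserine and cluster inside the Golgi ring in COS-7 cells. Your knockout may be trapping the lipid there, but I wouldn't conclude that yet. Rounder cells bunch their endosomes together, single clones have quirks, and Lact-C2 expression level affects the pattern. An abundant probe can sometimes tie up its lipid and create the cluster it labels, though Lact-C2 may not do so here.

First, stain untransfected parental and knockout cells for transferrin receptor and GM130. If the knot is already tighter in the knockout, the compartment itself has changed, and the probe may simply be following it. If the receptor bunches up only in green cells, especially bright ones, suspect the probe, and check receptor staining with a non-binding Lact-C2 mutant. Then take confocal stacks of dim Lact-C2 cells, matched for expression and spread area. Measure the fraction of GFP in the knot and its ratio to transferrin receptor, blinded, across three transfections. More probe per unit of receptor, with less at the plasma membrane, would support redistribution.

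The decisive experiment is rescue with the wild-type transporter, ideally beside a transport-dead mutant. Add a second clone or a knockout pool, or use siRNA for speed, checking it against the green monkey sequence.

If it holds up, a fluorescent transferrin pulse-chase will tell you whether recycling suffers. Try annexin V on live, unpermeabilised cells too, especially if this is a flippase, because Lact-C2 sees only the cytosolic leaflet and would miss lipid exposed outside.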